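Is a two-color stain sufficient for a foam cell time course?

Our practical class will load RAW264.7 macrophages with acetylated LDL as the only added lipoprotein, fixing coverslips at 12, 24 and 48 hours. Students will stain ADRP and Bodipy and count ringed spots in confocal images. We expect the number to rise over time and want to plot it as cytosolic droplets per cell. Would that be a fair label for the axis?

Best answer: Count the ADRP rings with Bodipy cores, just as you intend. What settles it is your choice of acetylated LDL. These cells process it through their lysosomes and store the lipid in true cytosolic droplets, which have ADRP rings and no LAMP-2 rings.

The occasion for caution is loading with LDL enriched in cholesteryl hemisuccinate. Those macrophages also display persuasive ADRP rings, but their storage is likely mainly endolysosomal, so a ring count may run too high. Results with that treatment differ from lab to lab. Anyone using it should check their own cells with a combined ADRP, LAMP-2 and Bodipy stain, and start by trying a count of ADRP-positive, LAMP-2-negative structures.

None of your coverslips will receive that preparation. In fact, your treatment is the one that serves as the droplet control in such work. Have the students use the same imaging settings and counting rules at all three times, keep the two-color stain, and label the axis "cytosolic lipid droplets per cell."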